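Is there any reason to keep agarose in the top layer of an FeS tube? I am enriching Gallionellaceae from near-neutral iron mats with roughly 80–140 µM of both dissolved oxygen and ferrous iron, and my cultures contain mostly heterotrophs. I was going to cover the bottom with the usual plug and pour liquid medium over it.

Go liquid, but change the bottom too. Without gel, iron oxidizers follow their heavy oxides down onto the FeS and run out of oxygen. Pour plain agarose first, then set the FeS plug at a slant so that part of the base stays exposed. Cells landing on that shelf can get both iron and oxygen. Copy your site's Na, K, Mg and Ca in the medium, and begin with air overhead. Measure O2 and Fe(II) at the shelf in sterile tubes, tuning plug size or liquid depth toward your mat's values.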